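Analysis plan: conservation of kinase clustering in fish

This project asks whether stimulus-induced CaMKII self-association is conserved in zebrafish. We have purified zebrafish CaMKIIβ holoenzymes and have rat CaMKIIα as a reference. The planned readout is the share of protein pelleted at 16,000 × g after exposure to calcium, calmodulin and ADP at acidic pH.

The fish protein is a β isoform, whereas the reference is α. Mammalian β clusters mostly escape 16,000 × g, probably through smaller size or lower density, so a negative could be mistaken for a species difference.

We will therefore pre-clear stocks (100,000 × g, 45 min, 4 °C) and spin stimulated and unstimulated reactions at 100,000 × g for 30 min at 4 °C. The endpoint is the rise in pellet/(pellet + supernatant) over unstimulated background. These conditions are not established for zebrafish, so we will run both forces in parallel.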